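Greasy or self-associating substances sometimes achieve less as their concentration climbs. An oily peptide placed in an agar well can stop nearby bacteria at a small dose, yet produce no visible inhibition at a large one. That reversal is unexplained, but it shows why activity cannot be read from the quantity added.

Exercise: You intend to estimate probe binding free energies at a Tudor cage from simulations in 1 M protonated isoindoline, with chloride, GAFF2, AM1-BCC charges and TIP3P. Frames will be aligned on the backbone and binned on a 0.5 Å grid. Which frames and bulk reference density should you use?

Solution: Taking the nominal density assumes that all of a concentrated, partly oily solute is active. The probe here matches the peptide, and cage occupancy matches inhibition. If probes detain each other, you will divide by too large a free concentration and tend to understate affinity.

In this case the cause is identified: protonated isoindoline π-stacks at this loading, regardless of its charge. Trimming early frames won't cure that. Confirm it in a pilot, then run with an uncharged dummy centred in each aromatic ring. Assign Rmin = 12 Å and ε = 0.0001 kcal/mol to dummy pairs, and zero the cross terms. Discard the mixing period, make sure that the 3.5–6 Å stacking peak has disappeared, and measure the reference density far from the protein.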